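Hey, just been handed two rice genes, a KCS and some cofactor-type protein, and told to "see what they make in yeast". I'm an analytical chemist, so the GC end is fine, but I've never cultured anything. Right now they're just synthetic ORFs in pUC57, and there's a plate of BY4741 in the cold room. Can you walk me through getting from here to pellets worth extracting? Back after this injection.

You'll need to move the genes into yeast expression vectors, transform the yeast and grow it up, since pUC57 won't express them. Allow about a month, and borrow a colleague for an afternoon to learn sterile technique.

I'd put the KCS in p426GPD and the partner in p423GPD, whose GPD promoter needs no induction. The easiest route is paying your synthesis company to subclone and sequence them. Get both empty vectors too, so you can make four strains: KCS alone, partner alone, both and neither. The last matters because yeast makes its own 26:0 and a little 28:0. Arabidopsis CER6 with CER2 is a good positive control that makes 30:0.

Galactose-induced vectors such as pESC-URA are also common, but with maize pairs a two-day induction can miss the longest product made in three days under GPD. Rice may differ, but I'd start with GPD. Ask for the diploid BY4743 too, since extension is less certain in a haploid like your BY4741.

Meanwhile, streak the yeast on YPD agar and grow it for two days at 30 °C. Buy a lithium acetate transformation kit and sugar-free synthetic medium lacking uracil and histidine (SC-Ura-His), in which only cells with both plasmids grow. Transform with about 0.5 µg of each plasmid, spread on SC-Ura-His agar with 2% glucose, and wait three days. A no-DNA control should stay blank. Restreak three or four colonies per combination as your replicates.

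Grow each overnight in 5 mL SC-Ura-His with 2% glucose at 30 °C and 220 rpm. Dilute to an optical density of 0.4 at 600 nm in 25 mL of the same medium. Shake in a loosely capped 125 mL flask for 72 hours.

Spin for five minutes at 3,000 g, wash with water, transfer to glass tubes with PTFE-lined caps and freeze-dry. Expect very roughly 20 mg each, ready for an internal standard and acidic methanolysis. Look for changes from 20:0 to 34:0 against the empty vector and single genes, scoring amount and chain length separately. Confirm the longest product in a second diploid, such as INVSc1. If only the positive control works, check protein expression and try that second strain before calling the rice genes inactive.

Freeze some of each starter culture in 15% glycerol at −80 °C, and you won't have to transform again.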